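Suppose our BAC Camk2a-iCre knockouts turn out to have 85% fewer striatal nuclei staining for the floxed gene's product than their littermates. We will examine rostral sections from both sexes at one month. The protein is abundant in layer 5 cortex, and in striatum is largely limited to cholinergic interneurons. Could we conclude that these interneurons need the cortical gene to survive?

You would be using the deleted gene's own product as evidence that a cell exists. A cell that recombines then looks just like one that has died. Nor can a driver's usual description exclude this, because passing expression leaves permanent deletions, and rare targets escape notice. Here, living interneurons could be scored as dead, suggesting a dependence on cortex that isn't there.

This line extends beyond projection neurons to roughly 80% of striatal cholinergic interneurons. For an efficiently deleted gene distributed like yours, direct deletion alone predicts an 80–90% fall. Co-stain matched sections for choline acetyltransferase (ChAT), and count ChAT-positive cells per square millimeter independently of your protein. Reduced density would suggest cell loss or marker downregulation, though it wouldn't implicate cortex. Preserved density with unstained nuclei would indicate deletion in surviving interneurons.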